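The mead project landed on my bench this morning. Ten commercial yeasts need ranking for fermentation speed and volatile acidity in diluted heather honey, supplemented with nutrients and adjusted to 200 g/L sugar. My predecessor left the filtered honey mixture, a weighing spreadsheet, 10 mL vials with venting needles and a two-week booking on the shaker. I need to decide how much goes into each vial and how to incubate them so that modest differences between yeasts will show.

I'll use 5 mL per vial and leave them standing. With grape must, that repeats best, while agitation adds scatter, probably through oxygen. Shaking also shifts the chemistry: acetic acid tends to fall at 5 mL, yet at 3 mL it climbs far beyond wine levels, along with acetaldehyde. Mean CO2 curves would hide this, because they still resemble those from bigger shaken vessels. Honey may behave differently, and labs disagree, so I'll first try four yeasts, six vials each, standing and shaken, and keep whichever gives lower within-strain standard deviations relative to the means.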